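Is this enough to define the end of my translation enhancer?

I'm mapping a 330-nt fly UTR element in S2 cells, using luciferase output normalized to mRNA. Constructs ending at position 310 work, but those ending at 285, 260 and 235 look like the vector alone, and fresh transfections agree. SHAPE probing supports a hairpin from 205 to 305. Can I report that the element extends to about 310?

Every truncation changes two things: it takes sequence away, and it leaves the remaining RNA with a new junction and potentially new pairing partners. Your three negatives all retain an incomplete hairpin. Even if that hairpin is unnecessary, its stranded arm could interfere with the working region in every transfection.

Before reporting 310, try ends at 204, 197, 190 and 183. Also delete the next complete domain in your SHAPE model. For each, divide its signal above vector by the full element's signal above vector, and judge that fraction against the noise in your controls.

Report the shortest construct that is consistently positive, preferably with positives beside it. If the one ending at 190 works, for instance, everything after 190 is dispensable in this setting despite the failures in between. You have gone far enough when all deeper cuts, including the next domain deletion, remain negative.

This behavior is thinly documented, and spacing or junction effects could also produce it. Should nothing shorter work, 310 is a fair answer.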